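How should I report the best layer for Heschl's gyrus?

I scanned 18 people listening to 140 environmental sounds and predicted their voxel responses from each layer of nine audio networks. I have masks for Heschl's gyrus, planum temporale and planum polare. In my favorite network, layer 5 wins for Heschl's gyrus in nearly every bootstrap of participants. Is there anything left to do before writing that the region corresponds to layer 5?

Yes, check whether layer 5 also wins under representational similarity analysis (RSA). Your bootstrap varied the people while holding the metric fixed, so it says nothing about that source of uncertainty. Regression reweights units and can discard features that cortex lacks. RSA keeps them all, and may favor quite a different layer just as consistently.

For each layer and each person's region, calculate 1 − Pearson r between the patterns for all sound pairs. Select the layer with the highest Spearman correlation to the region's dissimilarities, and score it on held-out sounds. For regression, use the median best layer across the region's voxels.

Drop networks that fail to beat a spectrotemporal baseline. Rescale winners as (index − 1)/(number of layers − 1) and average over people. Then get three correlations across network-region pairs: regression against RSA, regression in nine participants against the other nine, and the same split for RSA.

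If the last two are high and the first is much lower, your assignments depend on the metric. If the last two are low, they are noisy. Unless RSA also picks it, write "layer 5 under regression" and lead with whatever regional ordering both support.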